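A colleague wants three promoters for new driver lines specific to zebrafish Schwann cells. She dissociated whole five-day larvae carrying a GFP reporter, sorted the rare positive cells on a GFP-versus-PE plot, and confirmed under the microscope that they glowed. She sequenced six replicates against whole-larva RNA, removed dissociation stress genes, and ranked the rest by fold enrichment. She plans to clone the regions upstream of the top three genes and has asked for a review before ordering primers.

The primers should wait, because the top three genes may belong to another organ, and their promoters could give her three pancreas lines. Digestive cells can enter the gate through autofluorescence or weak reporter activity. Either kind can glow under the microscope and recur in every replicate.

For a gene exclusive to one cell type, enrichment is about (s·x + b)/(r·x + b), where s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background or a pseudocount. Abundant enzyme transcripts approach s/r, so a hypothetical contaminant supplying 4% of sorted RNA and 0.2% of reference RNA nears 20-fold. Modestly expressed Schwann cell genes are compressed towards one.

She should choose her promoters as follows.

1. Annotate the leading genes by tissue. Set aside any block of one organ's products, especially pancreatic enzymes, and flag genes that track it across replicates.
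2. Find established, tissue-restricted Schwann cell markers in the ranking and draw candidates down to that depth, even if it is hundreds of rows. Weak enrichment of a widely expressed gene does not mean absence.
3. Clone only after in situ hybridization in intact larvae shows the right pattern. Test several times more candidates than she needs, and reconsider the discarded stress-like genes, since some may be real markers. Running qPCR on sorted RNA would simply reproduce any contamination.

Two further precautions apply if she sorts again. They rest on reasoning rather than testing, so she should check their effect in a pilot.

4. Run reporter-negative siblings through the same gate. Their positive-event rate divided by the transgenic rate estimates the autofluorescent share. Tighten the gate if it is appreciable.
5. Image the viscera for faint GFP, and assay the pilot by qPCR for elastase, trypsin and chymotrypsinogen. If these are enriched, remove the viscera or require a second label.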